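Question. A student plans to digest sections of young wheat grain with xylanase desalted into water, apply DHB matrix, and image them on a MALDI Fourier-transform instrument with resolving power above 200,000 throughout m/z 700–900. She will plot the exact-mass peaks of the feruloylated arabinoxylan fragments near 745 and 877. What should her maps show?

Model answer. Suppression by buffer salts is unlikely, since the enzyme is desalted.

Assigning identity by position overstates a target whenever something else shares its peak. An oligonucleotide drug in an albumin-sized plasma fraction, for instance, may be riding on another protein of similar size. In young wheat, M+2 isotopes of abundant acetylated fragments mask the feruloylated peaks on a TOF instrument, making acetylxylan esterase necessary.

That error requires merged peaks. These lie about 0.01 Da apart and separate at a resolving power near 70,000, which her instrument far exceeds. The overlap is therefore absent. She should use xylanase alone and expect faint but genuine maps of feruloylated fragments wherever they are detectable.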